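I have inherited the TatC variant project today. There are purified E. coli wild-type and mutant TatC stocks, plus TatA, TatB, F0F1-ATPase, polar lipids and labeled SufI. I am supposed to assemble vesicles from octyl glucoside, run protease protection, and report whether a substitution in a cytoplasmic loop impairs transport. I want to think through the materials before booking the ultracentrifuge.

A rushed experiment could label the mutant inactive when even wild type cannot work in these vesicles. My inventory is missing the glycolipid MPIase. Switching to active membrane extract would not fix that, and octyl glucoside can stay.

I need purified MPIase in donor liposomes with dioleoylglycerol, fused into both preparations by three cycles of freezing, thawing and sonication. I'll target 5% each of final phospholipid, although that dose isn't a proven optimum. I'll score protected SufI over input even if it remains precursor-sized, since cleavage isn't guaranteed. Wild type must beat its diacylglycerol-only control before I judge the mutant.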